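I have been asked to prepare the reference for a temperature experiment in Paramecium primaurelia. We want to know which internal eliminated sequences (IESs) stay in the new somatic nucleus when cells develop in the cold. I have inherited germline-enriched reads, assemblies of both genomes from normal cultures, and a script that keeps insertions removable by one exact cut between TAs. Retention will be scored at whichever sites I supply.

A rushed reference would omit IESs lying a base or a few apart, and their retention would never be scored. Each pair aligns as one insertion, which fails because a single cut also takes the retained spacer. I will therefore revisit rejects and unexplained pileups of read ends, seeking the somatic junction's two TAs and spacer within the germline segment. I will add two entries wherever two TA-bounded deletions, each at least about 26 bp, reproduce the somatic sequence exactly. Since splitting is unbenchmarked, I also want spanning reads.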